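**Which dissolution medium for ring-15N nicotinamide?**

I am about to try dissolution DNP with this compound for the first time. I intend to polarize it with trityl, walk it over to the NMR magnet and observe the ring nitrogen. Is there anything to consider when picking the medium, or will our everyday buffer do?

Begin with ordinary water at pH 12–13, using 40 mM Tris, 0.2 g/L EDTA and roughly 0.15 M NaOH. On at least one instrument, that keeps the ring signal, whereas neutral buffer loses it entirely, even with heavy water or a carrying magnet. If you need neutral pH, add acid only at the spectrometer and expect to keep about a fifth of the polarization. Not every lab sees the same thing, so compare matched samples by both routes, including any neutralization. Stay with base if it clearly wins and leaves enough signal; go neutral if that is usable and equally good.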